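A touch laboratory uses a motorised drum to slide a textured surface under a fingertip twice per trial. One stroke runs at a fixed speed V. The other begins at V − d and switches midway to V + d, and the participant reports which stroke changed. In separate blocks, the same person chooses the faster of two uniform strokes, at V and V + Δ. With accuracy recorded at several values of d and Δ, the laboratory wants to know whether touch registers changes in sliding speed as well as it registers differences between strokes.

Suppose each felt speed equals the true speed plus independent Gaussian noise with standard deviation σ.

Two uniform strokes differ by Δ. Subtracting their estimates gives variance 2σ², so d′ = Δ/(√2σ).

In the change blocks, a participant might attend only to how each stroke ends. The signal is (V + d) − V = d, again from two estimates, so d′ = d/(√2σ). Equal accuracy means equal d′, and hence d = Δ.

Alternatively, the participant might estimate end minus start for both strokes and compare those changes. The signal is 2d, and four estimates contribute variance 4σ², so d′ = 2d/(2σ). Hence d = Δ/√2, or about 0.71Δ.

The full switch, 2d, therefore comes to 2Δ or 1.41Δ, although σ never changed. Dividing it by V − d enlarges the apparent handicap again.

It follows that the comparable fractions are d/V, which is (v_end − V)/V, and Δ/V. Obtain both from fits at one accuracy level, list 2d separately, and estimate d/Δ within participants with a confidence interval. An interval wholly above 1 suggests a cost that neither strategy explains.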